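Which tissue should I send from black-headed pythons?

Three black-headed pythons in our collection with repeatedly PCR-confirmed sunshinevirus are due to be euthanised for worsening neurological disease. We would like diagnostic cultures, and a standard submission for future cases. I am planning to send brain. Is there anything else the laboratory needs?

Send more than brain. In carpet pythons months into experimental infection, damaged brain fails in routine culture, whereas high-load swabs, and often liver and kidney, succeed. Your species may differ.

From each snake, culture hindbrain, pooled liver and kidney, and a same-day oral-cloacal swab filtered at 0.45 µm. Include positive and uninfected controls, confirm lesions histologically, and count only cultures showing both syncytia and qPCR confirmation. Uniformly negative results settle nothing. If brain succeeds at least as often, keep it. If damaged brain fails while others succeed, make those your standard submission.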